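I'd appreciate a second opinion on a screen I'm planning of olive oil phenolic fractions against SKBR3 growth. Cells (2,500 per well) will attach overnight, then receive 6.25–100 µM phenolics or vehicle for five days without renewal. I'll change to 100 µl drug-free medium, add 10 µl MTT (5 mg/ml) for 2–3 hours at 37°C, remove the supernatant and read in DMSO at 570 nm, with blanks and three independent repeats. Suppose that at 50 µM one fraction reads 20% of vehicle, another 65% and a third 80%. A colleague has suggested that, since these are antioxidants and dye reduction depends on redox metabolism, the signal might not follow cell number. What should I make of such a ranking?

The detail that matters is your change to drug-free medium before adding MTT. Phenolics, particularly catechols such as hydroxytyrosol, can reduce MTT without any cells, but they have to be present to do it. If roughly 5 µl remains after aspiration, 50 µM becomes about 2.5 µM, even ignoring five days of breakdown, against roughly 1 mM MTT. That would make very little formazan. It would also raise the reading, so it could not create a fall to 20%.

The fractions could also alter how much dye each cell reduces. To explain your leading result, though, one would have to cut the signal per cell more than threefold relative to the others, keep it there after removal, and yet leave growth over five days much the same. That is unlikely. Over several potential doublings, differences in viable cell number should dominate, and a metabolic impairment that severe would itself slow growth.

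I would take the ranking as showing that the fraction reading 20% is clearly the strongest growth inhibitor at 50 µM, while the other two have modest effects. Whether 65% really differs from 80% depends on the spread across your three repeats and on the rest of the dose series. Run the screen as planned, report the results as MTT viability relative to vehicle, fit an IC50 wherever the curve crosses 50%, and take the first fraction forward.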